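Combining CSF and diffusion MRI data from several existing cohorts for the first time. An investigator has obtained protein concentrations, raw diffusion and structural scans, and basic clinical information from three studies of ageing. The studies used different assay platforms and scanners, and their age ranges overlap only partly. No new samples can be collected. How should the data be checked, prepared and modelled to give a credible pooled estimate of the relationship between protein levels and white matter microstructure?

Estimate the association within each cohort, then pool the estimates. This keeps assay and scanner differences from masquerading as biology.

- Specify one primary protein, diffusion metric and tract set in advance. Tabulate age, diagnosis and recruitment criteria, and check for duplicate participants.
- Check protein values for plate effects, detection limits and collection differences. Log-transform and standardize within cohort, since platforms cannot be reliably calibrated without shared samples.
- Reprocess all scans through one pipeline, such as QSIPrep, with denoising and motion, eddy current and distortion correction. Fit tensors using comparable shells near b = 1000 s/mm². Inspect registrations and erode masks to limit CSF contamination.
- Fit the same regression in each cohort, adjusting for age (a spline with about three degrees of freedom), sex, diagnosis, motion and any scanner or assay batches. Standardize the diffusion outcome too.
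- Pool by inverse-variance weighting and show all three estimates. Add a random-effects sensitivity analysis, recognizing that three studies estimate heterogeneity poorly.

Large ventricles may dilute proteins and inflate diffusivity, biasing all three cohorts alike. Refit each protein and tract with ventricular volume, residualized on intracranial volume, and report both estimates with confidence intervals. Substantial shrinkage means the association cannot be separated from ventricular enlargement, which also reflects real degeneration.

Repeat the analysis within the shared age range, leaving out each cohort in turn, and adjusting for white matter hyperintensities and Aβ40 where available. Apply false discovery rate correction to secondary tests.

A single model with cohort intercepts is better for testing interactions. ComBat is usually unnecessary here and can remove real age effects when age and site are confounded. If the cohorts clearly disagree, make their separate estimates the main result.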